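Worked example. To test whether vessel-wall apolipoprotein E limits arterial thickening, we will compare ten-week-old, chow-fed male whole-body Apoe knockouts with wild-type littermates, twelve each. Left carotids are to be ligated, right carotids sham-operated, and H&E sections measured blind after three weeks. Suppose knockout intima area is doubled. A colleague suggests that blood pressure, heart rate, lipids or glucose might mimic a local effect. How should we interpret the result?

Suppose the doubling were credited to vessel-wall apoE and that conclusion proved wrong, despite clean sham arteries and well-matched littermates. The step those controls cannot see is the deletion itself, which removes apoE from the liver and macrophages as well as the artery. The sham side shows only that an uninjured vessel does not thicken. A circulating factor that amplifies the response to ligation would leave it looking normal.

Blood pressure, heart rate and glucose would need to differ substantially to double the intima. In young, chow-fed Apoe knockouts they are generally close to wild-type values, so they are unlikely explanations.

Lipids are different. Most plasma apoE comes from the liver and is needed to clear remnant lipoproteins. Even on chow, knockouts have plasma cholesterol of roughly 400 to 600 mg/dL, against about 80 to 100 in wild types, and this is established well before ten weeks. Ligation creates low, disturbed flow and activates the endothelium, favouring lipoprotein retention, monocyte entry and foam-cell formation. A roughly fivefold cholesterol excess could readily account for the entire doubling. H&E area would count that lipid-rich lesion together with any smooth muscle growth. Adjusting statistically for cholesterol would not help, because the genotypes would barely overlap.

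The result would show that whole-body apoE deficiency increases thickening after ligation, but it would not establish a role for vessel-wall apoE. The colleague is right about lipids, and hypercholesterolaemia is likely to be a major contributor. Plasma lipids and staining for macrophages, lipid and smooth muscle would characterise the lesion. Testing the local hypothesis requires changing arterial apoE while keeping plasma lipids matched, for example by vascular cell-specific deletion or by grafting knockout and wild-type arteries into wild-type hosts.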